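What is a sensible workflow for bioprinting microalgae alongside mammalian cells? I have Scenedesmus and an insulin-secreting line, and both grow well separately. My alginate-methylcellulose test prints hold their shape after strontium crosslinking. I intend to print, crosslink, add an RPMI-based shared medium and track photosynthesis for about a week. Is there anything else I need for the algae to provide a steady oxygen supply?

Add five minutes in algal TRIS-phosphate (TP) medium between crosslinking and the shared medium. Without that pause, apparently healthy algae can die over the following days, and a carefully chosen medium is not enough to save them.

1. Prepare TP, swapping its ammonium chloride for 0.75 g/L sodium nitrate.
2. Mix RPMI and TP 3:1, keeping serum, supplements and algal trace elements at full strength. Use 100 µg/mL ampicillin instead of penicillin/streptomycin.
3. Print the inks close together with minimal contact, and crosslink for ten minutes in 70 mM SrCl₂.
4. **Drain, immerse completely in TP right away, and wait the full five minutes.** A fast wash is a poor substitute, and plain buffer is untested. Don't let precipitation worries stop you, as TP has less phosphate than RPMI.
5. Change to the shared medium and culture at 37 °C and 5% CO₂ under red light (590–660 nm, about 100 µmol photons/m²/s).

This has only been shown for one strain in that blend. Confirm it by following greening and photosynthetic yield in soaked, unsoaked and TP-only prints on days one, four and seven.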